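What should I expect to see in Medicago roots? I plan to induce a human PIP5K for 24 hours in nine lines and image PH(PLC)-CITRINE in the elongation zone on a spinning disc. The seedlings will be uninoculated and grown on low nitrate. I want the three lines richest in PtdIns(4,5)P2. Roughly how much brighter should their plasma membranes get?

**Best answer:** Your ranking needs two things to succeed, production of a molecule and its binding by a reporter. When a signal depends on an added step, it undercounts whatever fails that step. For example, self-reactive T cells can look harmless when judged by the cytokine TNFα although granule release exposes them, probably because making cytokine has a higher threshold.

Membrane recruitment is your TNFα, so even your richest lines might get no brighter. In Arabidopsis roots, PH(PLC)-CITRINE can remain in the cytosol while this kinase produces a massive increase. The mechanism is open, and I can only suspect that Medicago behaves similarly.

Find out by measuring lipids in all nine lines and the parent, with three or more replicates, induced and mock. Use ³²P labelling with thin-layer chromatography, or phosphoinositide mass spectrometry. Choose your three by the rise in PtdInsP2 and in PtdInsP2/PtdInsP. If you add the PtdIns4P sensor PH(FAPP1), an active kinase should dim its membrane signal, which would back up your choice but shouldn't decide the ranking.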